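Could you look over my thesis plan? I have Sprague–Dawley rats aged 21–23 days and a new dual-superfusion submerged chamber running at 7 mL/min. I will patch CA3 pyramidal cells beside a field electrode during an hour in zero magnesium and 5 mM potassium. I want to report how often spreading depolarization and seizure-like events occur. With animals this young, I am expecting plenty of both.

Build the thesis around seizure-like events, which should appear in roughly three slices out of four. You may never see spreading depolarization, because youth and dual superfusion do not overcome its rarity in submerged rat tissue.

To patch during spontaneous depolarization waves, put mouse slices in your new chamber. Around 80% should produce them, falling to around 20% without flow underneath. Run a few early, both as a positive control and because these estimates have had little independent replication.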